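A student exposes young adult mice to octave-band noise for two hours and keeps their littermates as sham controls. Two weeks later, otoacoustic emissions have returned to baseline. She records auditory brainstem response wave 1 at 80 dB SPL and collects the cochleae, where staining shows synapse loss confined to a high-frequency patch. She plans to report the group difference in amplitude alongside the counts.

**1. The lesion is two weeks old and occupies one patch. Why does that matter for stimulus level?**

It identifies recent, focal damage. Recording only at 80 dB SPL sacrifices predictive accuracy when loss is broad, as it is after aging or an exposure long ago. In those mice, 60 dB SPL is the better starting point. Softer tones offer no such benefit for a fresh, restricted lesion.

**2. How should she proceed?**

She should analyze the recordings she has. She measures wave 1 from peak to following trough, compares exposed and sham groups at each frequency with the mouse as the independent unit, and presents counts from the matching cochlear places. Showing the recovered emissions helps readers judge whether outer hair cell damage contributed.

**3. Could amplitudes replace her counts?**

No, because individual predictions in focal injury can miss by four or five synapses per inner hair cell, and equations built on broad loss tend to overestimate survival inside the lesion. Her plan properly uses histology for synapse number and wave 1 for function.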